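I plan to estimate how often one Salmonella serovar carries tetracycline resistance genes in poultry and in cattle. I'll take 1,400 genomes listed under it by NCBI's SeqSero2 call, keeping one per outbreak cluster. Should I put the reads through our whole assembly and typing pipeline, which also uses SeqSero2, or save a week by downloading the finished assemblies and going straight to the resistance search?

Most people would worry about oversampled outbreaks, but keeping one genome per cluster deals with that. I'm more interested in the fact that the shortcut lets a computation done elsewhere define your population. A stored answer need not match a fresh one from the same program, and when the differences run one way, they admit a coherent group of outsiders.

Here the stored answer is the serovar. Local SeqSero2 can contradict NCBI's call for about one genome in twenty, mostly naming a single serovar with a different phase 1 flagellin. Nobody knows why, and that rate rests on one serovar. If such a relative were common in poultry and often resistant, you would credit your serovar with a host difference that isn't its own.

So spend the week, because NCBI's run cannot stand in for yours. Alongside SeqSero2, run bettercallsal on the reads and SISTR on the assemblies, and sort the conflicts by alternative serovar. Set aside probable mixtures, which show several bettercallsal serovars and SISTR quality warnings.

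For each disputed group, build a tree of the antigen gene concerned, fliC for phase 1, including undisputed isolates and references for the alternative. Then cluster cgMLST allele profiles and, separately, gene content. Don't let SISTR's cgMLST label decide, since it names the nearest reference and can give a relative your serovar's name. Exclude a group when local calls, tree and clustering all oppose the stored name, and calculate resistance frequencies with and without any groups that remain unresolved.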